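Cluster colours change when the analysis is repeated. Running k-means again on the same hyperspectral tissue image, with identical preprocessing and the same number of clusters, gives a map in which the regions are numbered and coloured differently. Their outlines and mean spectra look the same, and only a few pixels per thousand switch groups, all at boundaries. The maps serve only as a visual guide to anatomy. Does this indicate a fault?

No, this is normal behaviour for k-means, and your maps are fine to use as a guide to anatomy.

The algorithm starts from randomly chosen centres, so the same tissue can become cluster 2 in one run and cluster 5 in the next. The software then assigns colours by those arbitrary numbers. The few pixels that switch have mixed spectra lying almost equally close to two centres, so a tiny difference in where the run finishes tips them either way. Matching outlines and mean spectra show that it is finding essentially the same solution each time.

If you would like the maps to look consistent, there are a few easy options:

- Fix the random seed to get the same map from the same data and settings. Use random_state=0 in scikit-learn, or call rng(0) in MATLAB or set.seed(0) in R just before clustering. This is all I would do for a single image.
- Renumber the clusters to match a reference run if you want to keep an existing colour scheme. Pair them one to one by the similarity of their mean spectra, or simply recolour by hand when there are only a few.
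- Use one set of centres for several sections if you want to compare them side by side. Cluster the pooled spectra, or assign each new pixel to the nearest saved centre after identical preprocessing, so that each colour means the same thing throughout.

There is no need to redo the existing maps or smooth away the boundary differences. When you have a version you like, save its label image and colour table, and name the clusters by tissue type in the legend, so you can redraw the figure without running the analysis again.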